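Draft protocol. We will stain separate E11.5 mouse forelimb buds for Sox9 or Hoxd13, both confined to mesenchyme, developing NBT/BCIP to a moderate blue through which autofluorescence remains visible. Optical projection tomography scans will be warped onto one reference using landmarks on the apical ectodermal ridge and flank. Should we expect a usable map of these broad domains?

Comments. Assigning location from an image risks crediting one tissue with its neighbour's signal. Voltage recordings over a mouse heart's thin right wall, for instance, probably include light from the septum behind it.

In limb maps, a darkly stained ridge loses the autofluorescence that guides warping, and its signal lands in the mesenchyme, a false overlap that fluorescent tyramide detection only reduces. That requires stain in the ridge. Both your transcripts are mesenchymal, so the ridge stays visible and has no signal to misplace. Expect a usable map.

1. Stain and scan about four buds per probe.
2. Fit each warp to the anatomy, then apply it to the signal.
3. Combine specimens by the voxelwise median.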